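Read hastily, abundant selenite in an extract of saline-washed phytoplankton means abundant selenite inside the cells. Some was only stuck to their surfaces. Phosphate washes reduce it, probably by competing for binding sites. In general, an assay that pools both sides of a boundary overstates the side being studied.

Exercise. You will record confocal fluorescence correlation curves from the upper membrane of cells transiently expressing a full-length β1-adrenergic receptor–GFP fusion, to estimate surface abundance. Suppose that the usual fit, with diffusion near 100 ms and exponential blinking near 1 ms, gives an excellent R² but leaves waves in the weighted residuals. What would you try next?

Solution. The focus straddles a boundary, so signal from one compartment can be booked to another. The algal geometry is reversed: here the surface is wanted, and the interior contaminates it. The usual fit would overstate surface abundance and the fraction of dark GFP.

Even when every tag remains attached, the millisecond decay can be diffusion of receptor on intracellular membranes. Since this pool cannot be rinsed off, refit with (slow 2D diffusion + fast 3D diffusion) × photophysics. Start the photophysical time at 5–10 µs, fix the focal shape by calibration, and compare weighted residuals, because R² can favour the wrong model. Then record with the pinhole twice as wide. Accept diffusion if the fast time increases, and retain blinking if it does not.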